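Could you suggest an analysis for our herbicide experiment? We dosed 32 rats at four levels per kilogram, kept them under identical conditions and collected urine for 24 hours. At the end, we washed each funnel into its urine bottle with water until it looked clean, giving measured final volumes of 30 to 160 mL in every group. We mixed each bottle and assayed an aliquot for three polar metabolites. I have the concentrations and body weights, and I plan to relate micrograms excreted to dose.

Go ahead with micrograms excreted.

There is reason to hesitate over that conversion when the assay is run on neat 24-hour urine from uniformly housed rats. Much of the dilution has probably averaged out in those samples, and multiplying by an imperfect volume can worsen the dose fit for most of a mixed panel. The limited evidence suggests that even polar metabolites then gain just a few hundredths in R², if they gain at all.

Your bottles, however, received an uncontrolled quantity of wash water. The same mass of metabolite would read about five times higher in your smallest sample than in your largest. The assay describes the mixture in the bottle, and you have measured the volume needed to undo that dilution.

1. Multiply each concentration in micrograms per milliliter by the final bottle volume in milliliters, including the wash. This gives micrograms recovered over 24 hours. Account for any further dilution made during sample preparation.
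2. Divide by body weight in kilograms, so that the response is on the same basis as the dose.
3. Review the collection records for spills or leaks, and flag affected animals. Multiplication cannot restore material that never reached the bottle.
4. Flag results below the quantification limit, paying attention to the largest volumes at the lowest dose. Do not treat them as zero excretion.
5. Plot micrograms per kilogram against dose for each metabolite, fit the relationship and inspect the residuals. Bootstrap rats within dose groups to obtain intervals for the slope and R².
6. Report rank correlation and how well adjacent groups separate, and look for flattening at the upper doses.

Some scatter will remain, because rats differ in absorption and metabolism and assay recovery varies. Choose the metabolite whose excreted amount best distinguishes the doses you care about.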